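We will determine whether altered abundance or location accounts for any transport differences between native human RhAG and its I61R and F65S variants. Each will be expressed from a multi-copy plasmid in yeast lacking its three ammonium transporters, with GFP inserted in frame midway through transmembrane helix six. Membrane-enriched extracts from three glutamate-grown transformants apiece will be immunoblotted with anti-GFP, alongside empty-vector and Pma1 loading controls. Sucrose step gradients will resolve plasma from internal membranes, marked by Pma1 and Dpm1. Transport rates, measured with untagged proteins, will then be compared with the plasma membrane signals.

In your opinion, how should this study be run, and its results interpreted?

I first ask whether the protein being located can stand in for the protein being assayed. Transport comes from untagged RhAG, whereas abundance and location come from RhAG carrying a 27 kDa barrel in the middle of a membrane-spanning helix. GFP cannot sit within the bilayer, and splitting helix six should disrupt its insertion, its packing and possibly the topology of later helices. I would expect extensive misfolding, ER retention and degradation, even with the native sequence.

Could that damage cancel because all three constructs share the tag? Only if it preserved their relative folding and trafficking, which is unlikely when those are the very processes disrupted. If I61R or F65S normally impairs export, an already retained reference would conceal it. Three similar profiles could then falsely suggest that the mutations alter intrinsic transport. Pma1 and Dpm1 would validate the fractionation without revealing this problem.

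I also wonder about ER contaminating the plasma membrane fraction. Modest carryover is usually manageable using Dpm1, but with mostly retained protein it could supply most of the apparent surface signal.

So I would not interpret transport against these fusions. I would move GFP to the cytoplasmic C-terminus, confirm that tagged native RhAG supports ammonium-dependent growth and transport comparably to untagged, and check that each variant retains its phenotype. Alternatively, I would blot the untagged proteins with a validated anti-RhAG antibody. I would then measure transport and full-length plasma membrane protein in the same cultures, keeping the planned controls. Transport that tracks surface signal points to abundance or location, while differences persisting after normalisation support altered intrinsic activity.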